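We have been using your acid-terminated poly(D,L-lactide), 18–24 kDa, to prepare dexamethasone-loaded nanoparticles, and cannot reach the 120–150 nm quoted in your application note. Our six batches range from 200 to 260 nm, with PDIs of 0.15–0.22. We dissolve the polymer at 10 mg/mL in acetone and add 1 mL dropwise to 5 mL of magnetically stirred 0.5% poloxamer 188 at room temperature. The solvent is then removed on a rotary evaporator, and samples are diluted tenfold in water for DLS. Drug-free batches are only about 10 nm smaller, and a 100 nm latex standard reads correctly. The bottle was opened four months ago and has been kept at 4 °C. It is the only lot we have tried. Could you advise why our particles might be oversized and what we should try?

The most likely cause is the precipitation conditions, and I would first lower the polymer concentration to 5 mg/mL and inject it rapidly. Concentrated polymer and slow mixing both favour larger particles. Your blanks and latex standard largely rule out the drug and the instrument.

I suggest comparing these changes in drug-free batches, then combining those that help:

- Try 5 and 2.5 mg/mL at the same volumes. Size normally falls with concentration, at the cost of less material per batch.
- Inject the whole 1 mL in one or two seconds through a fine needle below the surface, stirring at 800 to 1,000 rpm.
- If you prefer dropwise addition, compare a tip clamped just above the liquid with one about 3 cm above it. A short fall can speed mixing, probably by carrying drops into the circulation. The benefit may differ with your vessel and solvent and can vanish with weak stirring, so check size and recovery at two speeds.
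- Increase the aqueous phase to 10 mL, which reduces swelling and growth while acetone is present.
- If the particles are still too large, try acetonitrile, which often gives smaller ones but takes longer to remove.

On the first run, measure an aliquot before and after rotary evaporation. If it is already oversized, concentrate on the changes above. If it grows during evaporation, keep the bath at 25 to 30 °C, lower the pressure gradually and avoid removing water, because warm, solvent-softened particles can fuse. Stirring uncovered in a fume hood overnight is a gentler alternative.

Four months at 4 °C is unlikely to explain the size, although the bottle should reach room temperature before opening to prevent condensation. A lot difference remains possible. If dilute, rapidly injected blanks still exceed about 180 nm, please send us the lot number and DLS reports and request a second lot for comparison.

When you reintroduce dexamethasone, scale it with the polymer and recheck encapsulation, since smaller particles and more water both increase drug loss.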